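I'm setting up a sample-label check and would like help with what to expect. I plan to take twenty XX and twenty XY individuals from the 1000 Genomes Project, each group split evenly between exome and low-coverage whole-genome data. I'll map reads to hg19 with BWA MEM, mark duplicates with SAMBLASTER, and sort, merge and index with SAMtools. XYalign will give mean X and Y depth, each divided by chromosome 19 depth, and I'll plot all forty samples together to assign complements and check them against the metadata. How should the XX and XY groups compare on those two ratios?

By copy number, XX samples should have an X ratio near 1 and a Y ratio near 0, while XY samples should sit near 0.5 on both. Your low-coverage genomes should roughly follow this, with mapping filters and repeats shifting the Y value and mismapped reads leaving a little Y signal in XX samples.

The difficulty is that half your samples are exomes, where mean depth across a chromosome depends on how much of it is captured. Chromosome 19 is exceptionally gene-dense, with roughly four to five times the coding density of X, and Y is sparser still. Dividing by chromosome 19 therefore pushes both exome ratios down, by an amount that depends on the kit, off-target reads and the positions averaged. That shift can match or exceed the twofold difference you want to detect. An XX exome could have an X ratio at or below that of an XY genome, and XY exomes could fall below a Y cutoff chosen from genomes. Balancing the groups doesn't help, because you are classifying individuals.

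So expect about four clusters on the combined plot, with no dependable universal cutoff. Assign complements separately for genomes and exomes, splitting by capture kit if needed, before flagging any labels. Within each data type, XX samples should show about twice the X ratio of XY samples and almost no Y, while XY samples should show clearly higher Y.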